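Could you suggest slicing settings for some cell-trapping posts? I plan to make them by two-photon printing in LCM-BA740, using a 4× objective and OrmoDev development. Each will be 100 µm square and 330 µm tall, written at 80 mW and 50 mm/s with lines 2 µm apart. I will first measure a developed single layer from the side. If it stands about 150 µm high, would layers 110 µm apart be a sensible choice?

No, slice them at 30 µm or less. At your settings, the height of one developed layer overstates the usable spacing about fivefold, so steps of 110 µm will leave you with short, deformed or missing posts. Turning up the laser will not save them. At 30 µm, blocks a few hundred micrometres tall stay intact, and there is no need to tighten further. Closer layers and extra power both add height, so measure the developed posts against your 330 µm target. Keep 80 mW and print with 30 µm steps.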